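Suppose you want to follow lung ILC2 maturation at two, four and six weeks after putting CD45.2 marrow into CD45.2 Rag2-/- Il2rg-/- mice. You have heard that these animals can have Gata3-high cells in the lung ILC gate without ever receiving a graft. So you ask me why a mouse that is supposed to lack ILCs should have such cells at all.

We don't yet know. They might be immature ILCs, other cells that slip past the lineage cocktail, or nonspecific staining. What we do know is that, in one colony at least, untreated lungs contain a few Lineage- CD127+ Gata3-high cells with neither ST2 nor CD25. Labs disagree here, and routine staining finds none in a BALB/c colony.

Whatever they are, notice how easily you would call them young donor ILC2s. So at every time point, take about three ungrafted hosts, conditioned like your recipients. Stain their lungs beside a wild-type lung, with fluorescence-minus-one controls, and acquire just as many events.

If you find host cells and they lack both markers, require ST2 and CD25 on your Gata3-high, RORγt-negative cells. At six weeks that is a practical way to count mature ILC2s, though its accuracy hasn't been established. But it leaves the marker-negative cells unassigned, and a maturation study depends on exactly those cells. For this time course, then, switch to CD45.1 donors and follow maturation within the labelled population.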